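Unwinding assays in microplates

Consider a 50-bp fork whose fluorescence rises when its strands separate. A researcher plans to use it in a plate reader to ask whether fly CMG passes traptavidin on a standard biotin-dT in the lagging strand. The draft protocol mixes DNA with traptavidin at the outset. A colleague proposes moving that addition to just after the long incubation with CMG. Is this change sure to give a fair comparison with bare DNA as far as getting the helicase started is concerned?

Yes. For this helicase, fork and roadblock, loading CMG first removes the inhibition caused by pre-binding. Under the draft protocol, traptavidin is present during loading and can halve unwinding, which is easily misread as stalling. It probably obstructs CMG binding, although CMG might instead bind in an unproductive state. The remedy works either way, and reading fluorescence does not alter the problem. You must, however, show that the late-added roadblock bound.

1. Use a pilot gel shift to find a saturating traptavidin amount and binding time.
2. Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
3. Add traptavidin under the pilot conditions.
4. Add an equal volume of 5 mM ATP mix containing excess free biotin, and incubate for 10 minutes at 30°C. The biotin prevents further traptavidin from binding DNA.
5. Run samples on a gel, with the modified strand labeled. Confirm that the bound fraction matches a reaction without free biotin, showing that binding preceded unwinding.
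6. Run roadblock-free, roadblock-first and helicase-first reactions on the same plate.
7. Challenge the coated duplex with biotin, without helicase, for the assay's duration and at its temperature. Check retention on a gel, and change the attachment if the roadblock falls off.

Traptavidin is workable on standard biotin-dT, but ordinary streptavidin is not a safe substitute. In free biotin it leaves internal biotin-dT in duplex DNA while staying on single strands, which can mimic bypass. A PEG4 spacer greatly reduces that loss.

If both orders inhibit, perform a single-turnover time course and a melting assay before calling the block steric, because bound proteins can stabilize the duplex. If only the roadblock-first wells are low, attribute the loss to loading and use the helicase-first wells to judge passage.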